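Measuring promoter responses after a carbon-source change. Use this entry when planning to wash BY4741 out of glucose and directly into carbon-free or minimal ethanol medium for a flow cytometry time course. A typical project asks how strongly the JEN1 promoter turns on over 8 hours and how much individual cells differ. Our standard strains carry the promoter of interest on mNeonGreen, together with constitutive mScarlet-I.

Most people would start by dividing green by red. After these shifts, however, even constitutive mNeonGreen becomes dim and uneven while mScarlet-I holds up, so the ratio shows differences unrelated to the promoter. Reversing the colours only makes the denominator unreliable. Some cells also become strongly acidic, roughly one in five without carbon. Quenching by acid is one candidate explanation, and damage or degradation in these poorly surviving cells is another.

1. Build a control strain expressing both proteins from matching constitutive promoters. It reveals changes in the ratio that have nothing to do with your sensor.

2. Shift three cultures of it, and return identically washed controls to ample glucose. This separates the effect of the medium from that of handling.

3. Examine single cells before the shift and at 4 and 8 hours, because averages hide unevenness. Plot green/red, and plot each colour against forward-scatter height (FSC-H).

4. Choose the readout. If green dims or spreads while red still tracks size, continue below. If red also stops tracking size, trust neither readout. If green/red remains one narrow peak at its original value, keep the ratio. These plots detect distortion but do not reveal its mechanism.

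5. Rebuild the reporter with mScarlet-I as the only red protein, which avoids green whatever dims it. FRET sensors cannot simply be converted like this.

6. Revalidate it with a known stimulus, since replacing the fluorophore can change performance.

7. If you exclude dead cells by staining, avoid propidium iodide, because it shares the reporter's channel.

8. Include a pre-shift reporter sample as a baseline. Steady red may be leftover protein and does not demonstrate continuing expression.

9. Gate single cells and correct for size, which tracks constitutive expression. This correction is used at the bench, though it has not been scored for accuracy against two-colour normalisation. Divide each cell's red fluorescence height by its FSC-H, and report that distribution at every time point.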